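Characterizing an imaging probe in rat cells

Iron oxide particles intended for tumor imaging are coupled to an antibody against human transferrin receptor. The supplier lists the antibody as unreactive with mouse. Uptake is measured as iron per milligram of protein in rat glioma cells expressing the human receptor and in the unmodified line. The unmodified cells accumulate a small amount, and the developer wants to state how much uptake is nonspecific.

Unmodified cells may bind the probe through their rat receptor, since mouse reactivity does not predict other rodents. Cetuximab, for example, misses mouse EGFR yet probably recognizes hamster EGFR. Each pairing needs testing.

Expose both lines to particles with and without a saturating excess of free targeting antibody, present from an hour beforehand. Subtract each line's vehicle blank. Uptake that survives blocking estimates that line's nonspecific background, while unblocked minus blocked uptake is receptor-dependent. Inhibition in unmodified cells, absent with isotype antibody, implicates the rat receptor, though confirmation requires knockdown or knockout.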